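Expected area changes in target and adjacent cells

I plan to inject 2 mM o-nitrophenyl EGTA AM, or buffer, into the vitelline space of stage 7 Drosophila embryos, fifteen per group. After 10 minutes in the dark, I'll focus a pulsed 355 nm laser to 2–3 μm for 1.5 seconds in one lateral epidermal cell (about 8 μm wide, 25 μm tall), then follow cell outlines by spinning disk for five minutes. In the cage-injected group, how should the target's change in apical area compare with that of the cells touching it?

I first need to know whether the calcium rise stays in one cell, because the injection will load the neighbours with cage too. A centred 2–3 μm spot in an 8 μm cell leaves roughly 2.5–3 μm of clearance on each side. The beam widens along the cell's 25 μm height, and ultraviolet uncaging is not restricted to the focal plane, so neighbours will catch some light. However, that light is attenuated, shared among several cells and delivered mostly below their contractile apices. They would need something approaching the target's apical dose to respond similarly, which seems unlikely.

Could calcium spread after release? Some might cross gap junctions, but cytoplasmic buffers, pumps and unphotolysed cage should restrict its range, and any leak is divided among about six neighbours. Matching the target would take a regenerative wave, which I would expect more from wounding than from brief uncaging. The irradiated buffer group will reveal whether the laser alone causes such injury.

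I therefore expect the target's apical area to fall clearly, beginning within seconds to tens of seconds and developing over roughly one to three minutes, possibly with some relaxation by five. The touching cells should show no comparable constriction. Their shared borders will be pulled towards the target, so some may stretch or enlarge slightly, but their average area change should be much smaller and close to the normal fluctuations in buffer-injected embryos.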